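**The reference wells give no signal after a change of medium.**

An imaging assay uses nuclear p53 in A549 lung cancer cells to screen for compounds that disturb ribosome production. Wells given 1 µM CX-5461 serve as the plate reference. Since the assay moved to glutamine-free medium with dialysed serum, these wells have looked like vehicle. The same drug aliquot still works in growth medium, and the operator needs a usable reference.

The usual response is to keep the validated concentration and assume that starved cells cannot make the proteins needed for a p53 response. This overlooks that the concentration was validated in another medium. After glutamine withdrawal, 1 µM may not deplete pre-rRNA at all. Production of uL5 and uL18 carries on, and roughly 10 µM can recover both pre-rRNA depletion and p53 induction. Why the cells resist the lower dose is unknown.

Requalify the reference as follows.

1. Hold parallel plates for about 16 hours in assay medium containing either no glutamine or 4 mM.
2. Apply vehicle and 1, 2, 5 and 10 µM CX-5461 for 8 hours. If space allows only one deprived dose, begin at 10 µM. Add MDM2 inhibitor wells, which should respond without glutamine. Avoid feeding before fixation or lysis.
3. Stain for p53 and extract RNA from matching wells for RT-qPCR of the 5′ external transcribed spacer. Scale each result to that medium's vehicle.
4. Adopt the lowest concentration at which pre-rRNA declines and p53 climbs. Two unchanged readouts point to inadequate dosing. Reserve downstream troubleshooting for wells that lose pre-rRNA without gaining p53.
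5. Label nascent RNA to confirm that transcription slowed, since pre-rRNA levels also depend on turnover. If the assays disagree, sample for an hour after adding 20 µM actinomycin D. Plot the natural logarithm of abundance against time, and convert the slope, −k, to a half-life with ln(2)/k.
6. Confirm specificity, because topoisomerase II effects can also brighten the wells. Stain for γH2AX, check that uL5/uL18 knockdown removes the p53 signal, and run BMH-21 through its own dilution series.

Support for the higher dose is limited to cultured colorectal cancer cells. Lung cells and dialysed serum may require a different concentration, so let this titration decide.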